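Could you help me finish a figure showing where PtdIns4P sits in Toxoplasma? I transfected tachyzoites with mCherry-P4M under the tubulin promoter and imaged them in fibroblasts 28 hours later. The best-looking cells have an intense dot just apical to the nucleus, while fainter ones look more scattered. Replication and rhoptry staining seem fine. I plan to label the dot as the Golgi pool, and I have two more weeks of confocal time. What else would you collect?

First, stain for the dense granule protein GRA3 and compare your cells with probe-free parasites. Strongly expressed P4M can trap granule cargo in a cluster of small vesicles, probably by sequestering PtdIns4P. That cluster may be your dot. It leaves replication and rhoptries looking normal, so your checks would miss it.

Here is how I would use the time.

1. Prepare four groups: no probe, P4M, non-binding P4M K568A, and GOLPH3. GOLPH3 binds several hundred times more weakly than P4M and should become your mapping probe. Avoid tandem domains.
2. Hide the probe channel and classify GRA3 as dispersed, clustered or absent. Count at least 50 vacuoles per group in each of three replicates. Clusters should be rare without probe. The mutant would lose its dot whether the pool were native or induced, so judge it by its cargo too.
3. Sort cells into bins of total probe fluorescence, and keep the bins whose granules match the probe-free group. Your faint cells may be the useful ones. Apply this to GOLPH3 as well, since very high levels occasionally cause clusters.
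4. Co-stain for TgSORTLR, a trans-Golgi marker. An induced dot overlaps closely with GRA3 and poorly with TgSORTLR. If you add FAPP1, image it live, because fixation disperses it.
5. Note which parasites are dividing. P4M moves to the Golgi as division starts, leaving the cargo cluster behind.
6. If you find clusters, measure GRA3 secretion at fixed imaging settings. Multiply vacuole membrane area by its mean intensity above that of the parasite nucleus. Divide by whole-vacuole area times its mean intensity above background. Expect affected vacuoles to secrete about half as much.

Build the figure from cells with undisturbed cargo, where you should see a juxtanuclear stack and small apical puncta. Report these as Golgi/trans-Golgi and post-Golgi pools without ranking their sizes, and label any confirmed cluster as probe-induced.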